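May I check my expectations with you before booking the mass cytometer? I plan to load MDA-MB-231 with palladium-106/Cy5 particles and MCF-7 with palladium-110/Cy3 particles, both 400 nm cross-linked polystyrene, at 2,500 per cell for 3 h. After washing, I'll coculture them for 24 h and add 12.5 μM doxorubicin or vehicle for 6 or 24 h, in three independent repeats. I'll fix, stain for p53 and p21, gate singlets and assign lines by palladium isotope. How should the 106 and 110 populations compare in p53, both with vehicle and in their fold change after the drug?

Your barcode has to travel from particle to cell to detector, and it could go astray during coculture. Particles of this size mostly stay in endolysosomes and pass to daughter cells, so one or two divisions should leave ample signal. Some may be released by dying cells and taken up by neighbours, but reversing an assignment would require a cell to acquire more foreign label than its own. Minor transfer is much likelier, and you can exclude the resulting double positives using singly labelled cultures to set gates.

The p53 signal could also be left behind if damaged cells detach, particularly at 24 h. Collect the medium with the adherent cells and permeabilise adequately for nuclear staining. Such losses could trim the response but are unlikely to reverse it.

With vehicle, expect the 106 population to have clearly higher p53, because MDA-MB-231 accumulates stable R280K mutant protein, while MDM2 keeps wild-type p53 low in MCF-7. After doxorubicin, the 110 population should show the larger fold increase, probably severalfold and evident by 6 h, while 106 changes little. MCF-7 need not overtake it in absolute signal. Any p21 induction should also favour 110, although this high dose may blunt it.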